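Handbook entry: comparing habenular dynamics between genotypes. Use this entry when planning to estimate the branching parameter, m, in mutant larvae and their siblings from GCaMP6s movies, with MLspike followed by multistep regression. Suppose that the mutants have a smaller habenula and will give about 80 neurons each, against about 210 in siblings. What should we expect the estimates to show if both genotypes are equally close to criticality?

Mutants may score lower anyway, because estimated m drops in these recordings as neurons are removed.

1. Refit each larva on repeated random subsets of several sizes and plot mean m, to expose dependence on count.
2. Keep all neurons if the curves are level from 80 to 210, since matching would only waste data.
3. Otherwise, treat still-rising estimates as possible lower bounds. First try comparing genotypes at the largest practical shared count, averaging draws, then at other counts, to see whether the gap survives.
4. Matching can leave bias, so present it alongside the all-neuron comparison.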